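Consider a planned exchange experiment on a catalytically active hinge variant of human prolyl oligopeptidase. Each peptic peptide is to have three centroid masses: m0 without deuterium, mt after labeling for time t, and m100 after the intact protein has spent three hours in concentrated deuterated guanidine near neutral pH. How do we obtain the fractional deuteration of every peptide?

The fraction (mt − m0)/(m100 − m0) exists only for peptides detected in all three preparations. Guanidine incubation reportedly removes certain proline- and alanine-containing peptides of prolyl oligopeptidase, so this variant may lack some m100 values.

An active-site inhibitor may recover them, to an unknown degree. Yet labeling with a covalent inhibitor bound leaves the catalytic peptide undetected, so an inhibited control could have its own gap.

It follows that we prepare inhibited and solvent-only controls and compare both with the undeuterated run. We take m100 from the inhibited control for restored peptides, and from the other for all it retains, including the catalytic peptide if present.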